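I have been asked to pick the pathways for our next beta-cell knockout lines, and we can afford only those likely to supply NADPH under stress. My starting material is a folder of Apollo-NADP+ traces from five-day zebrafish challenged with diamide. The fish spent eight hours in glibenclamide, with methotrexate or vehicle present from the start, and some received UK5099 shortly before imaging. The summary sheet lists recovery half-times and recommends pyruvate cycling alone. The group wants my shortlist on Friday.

Apollo-NADP+ anisotropy falls as free NADP+ rises, so these traces reflect how much NADP+ is made as well as how much is reduced. Stress seems to enlarge the pool while recruiting folate cycling to reduce it. Prolonged methotrexate can also inhibit NAD kinase, so the extra NADP+ may never have appeared in these fish. I cannot exclude folate genes using this folder.

Before choosing, I need a run with methotrexate added late.

1. I will give 20 µM glibenclamide for the full eight hours, since a shorter stress may not produce the adaptation. I will add 50 µM methotrexate or vehicle for the last hour, staggering the fish.
2. I will include eight-hour co-treatment, unstressed controls and a final hour of 200 µM UK5099, with 10 to 15 fish per group.
3. I will record five minutes of baseline, five in 10 mM diamide and ten of washout. First I must confirm that oxidation levels off and unstressed fish recover in about five minutes in our mount.
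4. I will fit the phases separately, leaving the final level free. The plateau shift is anisotropy at 20 minutes minus anisotropy at five. The half-time is the time to half of each fish's own recovery.
5. I will compare absolute baselines and the depth and speed of the diamide drop, and check that an unresponsive sensor variant stays flat.

Folate cycling makes the shortlist if late methotrexate lowers the plateau in stressed fish, even with an unchanged half-time. I expect that deficit to be absent with co-treatment and in unstressed fish. UK5099 should slow recovery, supporting pyruvate cycling too.

Friday's list will therefore mark folate as unresolved, pending a pilot to size the deficit. The evidence is pharmacological, and I would measure NADP pools before choosing NAD kinase itself as a target.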